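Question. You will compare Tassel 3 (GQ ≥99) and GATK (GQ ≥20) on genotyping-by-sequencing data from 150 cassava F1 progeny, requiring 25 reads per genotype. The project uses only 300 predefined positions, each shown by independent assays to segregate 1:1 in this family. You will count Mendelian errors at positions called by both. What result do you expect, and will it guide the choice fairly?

Model answer. Sampling only one allele by chance is negligible at 25 reads.

The test covers only known positives, which can conceal a method's habit of conjuring rare finds from abundant negatives. Nuclei genotyped from amplified transcripts, for example, can appear mutant in lineages that should lack the mutation, possibly because of amplification or barcode artefacts. Similarly, Tassel 3 can produce about thirtyfold more false SNPs than GATK at these cutoffs, so open-ended SNP discovery calls for error counts in all Mendelian classes.

That excess requires monomorphic sites to miscall, and this project contains none. Every position is independently known to vary, so although individual genotypes may be wrong, no SNP can be spurious.

I expect broadly similar accuracy from the two callers. The test examines the kind of site that will be used, so I would run it as planned and choose on errors and call rate.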